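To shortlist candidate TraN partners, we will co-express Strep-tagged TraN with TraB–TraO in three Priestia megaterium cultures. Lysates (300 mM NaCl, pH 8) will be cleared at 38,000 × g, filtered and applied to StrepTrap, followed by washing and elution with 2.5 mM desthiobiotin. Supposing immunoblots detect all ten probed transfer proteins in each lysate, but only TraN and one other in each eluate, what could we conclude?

Let's put the lysate and eluate lanes side by side. Between them, we have selected for association with TraN, but also for anything that sticks to the column. Three cultures won't cancel that, since a sticky protein would stick each time. However, Strep-Tactin is selective, 300 mM salt suppresses weak electrostatic binding, and desthiobiotin elutes specifically. The other probed proteins also disappear, which argues against general carryover. Protein-specific sticking remains possible, but isn't likely enough to keep our hit off a shortlist.

Next, we should ask whether losses are equal across proteins. They probably aren't. Several transfer proteins are membrane-associated, and with no detergent listed, they may pellet or remain in small vesicles that survive 38,000 × g. A lysate band therefore doesn't guarantee that a protein was available to bind. Weak partners may also wash off or fall below their antibody's detection limit. These effects could easily hide a partner, though they don't undermine the one we recovered.

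Could something bridge the pair? An unprobed protein or DNA could, although wholesale capture of membrane fragments should bring several transfer proteins along. Bridging would matter for a claim of direct contact, which goes beyond our aim.

So we can conclude that one protein reproducibly co-purifies with TraN under these conditions and is our leading candidate partner, whether direct or indirect. We haven't excluded the others. To confirm it, we would run the same purification with untagged TraN, where the candidate should vanish, then try nuclease treatment and a reciprocal pull-down.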